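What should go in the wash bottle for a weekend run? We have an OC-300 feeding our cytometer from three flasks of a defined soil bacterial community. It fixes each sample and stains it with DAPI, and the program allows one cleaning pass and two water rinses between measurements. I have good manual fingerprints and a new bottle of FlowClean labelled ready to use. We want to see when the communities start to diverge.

Dilute the FlowClean to 1% first: 5 mL in 495 mL of ultrapure water. After every measurement, send it through the ports, syringe, chambers and tubing, including the cytometer connection, then rinse that path twice with ultrapure water.

Despite the label, neat or even 10% cleaner can distort DAPI fingerprints, which you might read as divergence. Leftover protease and detergent probably attack the next sample during incubation. Neat cleaner also removes cells little better than water, while water alone probably leaves adherent cells behind.

The evidence covers just one setup and a few species, so check before the weekend. Alternate culture and water blanks through the full staining program for about ten pairs, ideally for each species. Percent carryover is 100 × blank cell concentration / preceding sample cell concentration. Expect roughly 1–4%, since this wash won't deliver 0.1%. Also confirm that DAPI versus forward-scatter patterns match manual and water-washed preparations within replicate variation.

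Afterwards, distrust any population at only a few percent of its concentration in the flask measured just before.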